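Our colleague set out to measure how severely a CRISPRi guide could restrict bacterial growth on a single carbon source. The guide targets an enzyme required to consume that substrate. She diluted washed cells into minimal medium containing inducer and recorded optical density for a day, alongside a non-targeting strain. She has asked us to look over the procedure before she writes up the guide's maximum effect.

Most people would also put inducer in from the start, expecting longer exposure to repress more. When the target controls access to the only food, however, inducing during early exponential growth can almost halve the minimum rate. Cells with weak knockdown may gain an advantage during lag, although this is conjecture. Her run cannot yet establish a maximum effect.

We recommend repeating it with both schedules, as the evidence for delaying is limited. She should start washed, uninduced exponential cells at OD600 0.1 and measure every quarter hour. The delayed wells get the same final dose once ln(OD) turns linear. More than three doublings must remain before the plateau, because enzyme made earlier keeps working until it is diluted or degraded.

After at least 24 hours in total, she should extract local slopes of ln(blank-corrected OD), since one overall fit would blur the late slowdown. The minimum belongs beside the pre-induction rate and the induced control's rate at equal density. Glucose rescue would support a catabolic block. If neither schedule slows growth, she should try expressing more dCas9.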